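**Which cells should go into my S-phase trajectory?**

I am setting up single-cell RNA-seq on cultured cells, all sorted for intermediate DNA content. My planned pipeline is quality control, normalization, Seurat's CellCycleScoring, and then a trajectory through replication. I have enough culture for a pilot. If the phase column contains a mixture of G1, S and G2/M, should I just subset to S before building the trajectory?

**Best answer**

No, leave them in unless their DNA gives you a reason to remove them. CellCycleScoring has no G1 gene list. It returns G1 for anything with negative S and G2/M scores.

With CBMS1 mouse embryonic stem cells in 2i/LIF, scoring a DNA-verified S-phase population alone makes most of it appear to be G1. The small S group is early S, and the small G2/M group is late S. In human hTERT-RPE1, false G1 calls are less common, but late-S cells still get called G2/M. Subsetting would cut away part of the very trajectory you want.

How far this carries over to other cultures is uncertain, which makes your pilot useful.

1. Sort it exactly like the real sample, recording each cell's DNA content.
2. Run your normal scoring. For mouse cells, make sure the human symbols are mapped to your genes.
3. Find the cells that are clearly mid-S by DNA. If many say G1, you have the problem. Try phase assignment from the recorded DNA content first.

For the trajectory itself, here is one approach that works, though I would not promise that it beats the default markers.

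1. Sequence both DNA and RNA from individual cells, aiming for about four million DNA reads apiece.
2. Compare copy number with G1 controls in 40–80 kb bins to identify replicated regions. Leave out X and any abnormal chromosomes.
3. Calculate percentage replication and use cells between 10% and 90%.
4. Fit a generalized additive model of each gene's log expression against that percentage. Take markers at a false discovery rate cutoff of 0.01–0.05.
5. Validate them in independent data from the same cell type before ordering your cells. Progression markers do not transfer between CBMS1 and hTERT-RPE1, so be careful about borrowing.

Delete the subsetting line from your script, and go with the DNA wherever the two disagree.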